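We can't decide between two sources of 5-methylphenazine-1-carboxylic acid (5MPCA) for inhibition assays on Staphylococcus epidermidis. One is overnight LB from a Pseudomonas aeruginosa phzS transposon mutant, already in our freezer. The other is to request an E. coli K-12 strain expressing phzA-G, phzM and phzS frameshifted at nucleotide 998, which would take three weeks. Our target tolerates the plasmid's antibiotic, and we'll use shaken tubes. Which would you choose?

Both routes break a pathway just after the compound you want, so on paper they're equivalent. But similar breaks in different hosts need not leave the same things in the medium. Whether an intermediate piles up has to be learned by measuring it.

In this case the native organism can be the poor source, leaving scarcely any 5MPCA after a night's growth, whereas the E. coli construct yields it. Perhaps a partly intact PhzS is needed, or perhaps Pseudomonas turns the intermediate into something else. With the freezer strain, healthy growth could be a false negative, and inhibition could come from other secretions. The picture is mixed from lab to lab, so it's worth analysing that strain's medium while you wait.

I'd request the E. coli. Sequence its plasmid, retransform a fresh host, and grow it overnight in LB at 30 °C with shaking and antibiotic, without which yield falls. Centrifuge at 7,000 × g for five minutes, filter, and check for m/z 239.0815 by LC-MS, as red colour is only a rough guide. Add 5 mM dithiothreitol just before use to increase activity, in matched control filtrates too, and test it alone. Start undiluted, because inhibition may need half strength or more.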